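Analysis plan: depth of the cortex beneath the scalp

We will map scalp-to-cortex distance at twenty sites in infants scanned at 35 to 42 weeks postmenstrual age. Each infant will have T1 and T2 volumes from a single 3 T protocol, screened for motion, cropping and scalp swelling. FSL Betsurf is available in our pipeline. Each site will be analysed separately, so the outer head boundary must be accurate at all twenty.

We will threshold T1 at the value maximising w0 × w1 × (m0 − m1)², where w and m denote each class's voxel fraction and mean intensity, and fill the boundary in three planes.

Fitting with both contrasts can worsen agreement with T1 tracings, mainly through local errors that averages understate. Dropping T2 can leave the worst error almost unchanged, whereas thresholding can reduce it to about a third for a marginally higher mean.

As a precaution, we will overlay a T1-only fit and inspect disagreements. Distances will then be measured from the thresholded surface.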